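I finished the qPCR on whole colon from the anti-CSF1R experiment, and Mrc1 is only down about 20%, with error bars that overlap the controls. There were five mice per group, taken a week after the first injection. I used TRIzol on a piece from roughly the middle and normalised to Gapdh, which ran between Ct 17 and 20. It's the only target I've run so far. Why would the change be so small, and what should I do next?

My best bet is that this assay can't tell you whether depletion worked. Gapdh spanning three cycles means up to eightfold variation in input, quality or expression, which could swamp your effect. Mrc1 is also expressed by some endothelial cells, and macrophage content varies between tissue pieces.

Check RNA integrity, remake cDNA from equal inputs, and run Csf1r, Adgre1 and C1qa against Hprt and Tbp. Dilute a sample tenfold too, since a shift well below 3.3 cycles suggests inhibition.

If those markers fall clearly, Mrc1 was a poor readout. If they don't, suspect incomplete depletion and check the antibody lot and schedule. AFS98 usually needs repeated doses, commonly around 400 micrograms three times weekly. Confirm by F4/80 staining or flow cytometry, taking the same colon segment each time.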